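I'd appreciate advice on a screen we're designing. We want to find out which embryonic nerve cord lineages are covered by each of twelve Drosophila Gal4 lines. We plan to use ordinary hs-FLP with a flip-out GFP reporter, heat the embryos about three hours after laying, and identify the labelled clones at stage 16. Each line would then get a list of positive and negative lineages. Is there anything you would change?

Check your timing before calling any lineage negative. With Flybow 1.1B and hs-mFlp5, a stage 5–8 shock seldom labels NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 or NB6-4, which delaminate late. Separate embryos shocked at stage 11 provide them. This isn't established for your recombinase and reporter, but it could make a driver look narrower than it is.

Run a pilot with elav-Gal4. Take one-hour collections of siblings and leave one unshocked. Age the others for 2.5 or 6 hours at 25°C after collection, then shock each once. The Flybow dose, 28 minutes at 37°C, is a starting point. At stages 16–17, count clones of each target lineage per embryo. If the unshocked group has many, deal with that leak first. These counts can expose a coverage gap, though not its mechanism.

Watch for partial clones too. In Flybow, early lineages usually lack their first-born neurons at either timing, so a driver confined to those cells could be overlooked.

If early heat reaches all your targets, keep your plan. If some appear mainly after late heat, screen all twelve lines with both cohorts.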